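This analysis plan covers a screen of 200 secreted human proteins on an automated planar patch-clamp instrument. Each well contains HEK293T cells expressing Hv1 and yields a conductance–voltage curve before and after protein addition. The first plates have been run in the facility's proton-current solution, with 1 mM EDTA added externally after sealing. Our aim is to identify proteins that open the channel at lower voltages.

Hits will be called only from chelator-free wells, and the first plates will be repeated. External EDTA itself lowers the activation midpoint by around 40 mV in these cells, so true activators could score as inactive.

We will score each well by its midpoint change relative to vehicle. Every plate will carry buffer, 500 µM albumin, 1 mM EDTA and albumin plus EDTA at equal pH to quantify masking. To distinguish binding from metal removal, hits will proceed to the weakly zinc-binding H140A mutant, S3–S4 loop mutants and FRET. Inactivity in EDTA will never disqualify a candidate.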